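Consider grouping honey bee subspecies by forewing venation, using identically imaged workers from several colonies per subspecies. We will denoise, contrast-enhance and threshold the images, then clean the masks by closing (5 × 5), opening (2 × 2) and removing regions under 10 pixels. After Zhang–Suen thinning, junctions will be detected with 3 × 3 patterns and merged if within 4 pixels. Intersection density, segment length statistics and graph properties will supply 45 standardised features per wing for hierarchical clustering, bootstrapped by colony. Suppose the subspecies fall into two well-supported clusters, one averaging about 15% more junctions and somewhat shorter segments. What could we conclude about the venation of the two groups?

It helps to set that 15% against the anatomy. Honey bee workers share essentially the same forewing vein network across subspecies, which is why the same 19 or so landmarks can be placed on all of them. The differences lie mainly in positions, angles and proportions. Your excess would mean roughly three additional junctions on an average wing, far more than occasional vein anomalies are likely to supply.

Your pipeline could supply three quite easily. Zhang–Suen thinning turns bumps on a vein's outline into spurs and can split a broad junction into two branch points. Closing can bridge nearby veins or attach hairs, and removing small isolated regions does nothing to attached spurs. The 4-pixel merge is also a fixed distance, so the same junction may count once in a small, fine-veined wing and twice in a larger or thicker-veined one. Every added node creates short segments, so your two observations are probably one effect.

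If those errors were random, they would average out. However, subspecies can differ in wing size, vein thickness and pigmentation, so the errors can follow subspecies even under identical imaging. Bootstrapping by colony would then support them strongly, and many of your 45 features would repeat the same signal because they depend on the same nodes.

You could conclude that the groups differ reproducibly in their extracted skeletons, but not that one has more branched or denser venation. The likeliest explanation is a difference in vein width, contrast or size that processing converts into extra junctions. Overlay skeletons on wings from each cluster and count the true junctions by eye, then see whether the gap survives spur pruning, a merge distance scaled to vein width and another thinning method. I expect the anatomical counts to match. To describe real venation differences, compare homologous landmarks after Procrustes alignment, treating size separately.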